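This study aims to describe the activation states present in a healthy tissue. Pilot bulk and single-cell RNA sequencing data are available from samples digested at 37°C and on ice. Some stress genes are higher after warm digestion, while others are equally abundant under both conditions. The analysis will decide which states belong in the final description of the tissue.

Stress transcripts shared equally by the pilot preparations will be classified as unresolved. Cold digestion lowers transcription but can still induce heat shock genes and a cold-specific program, so using it as the reference could overstate native expression. The evidence covers one system and leaves the size of this bias unknown. We will therefore measure synthesis directly.

Each protocol will be replicated with 10 mM 4-thiouridine in the buffers for about 30 minutes, protected from light. This high dose offsets brief exposure and poor penetration and will not be used for long incubations. Unlabeled dissociations will establish background conversions, and we will titrate the dose if labeling alters expression. Where feasible, intact animals will be labeled for the same period and their tissue homogenized immediately.

Extracted RNA will be alkylated for 15 minutes at 50°C with 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate. Single cells will be fixed in 80% methanol and given 10 mM iodoacetamide overnight at room temperature. DTT quenching will precede library preparation.

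We will count T-to-C conversions at base quality 20 or higher. In bulk data, positions with over 25% mismatches or fewer than ten reads will be masked to guard against genetic variants. Each gene's rate will equal its conversions divided by its total sequenced reference T bases. Rates at least five standard deviations above the across-gene mean will be flagged. Flagged genes exceeding both controls will be considered induced, while those also highly labeled in intact animals may reflect rapid turnover.

For single cells, we will delete molecules with at least two conversions, rebuild counts, and recluster without changing settings, then repeat at other thresholds. States that consistently disappear will be attributed to preparation.

The report will note that homogenates differ in cell composition, injection may cause stress, and unlabeled molecules may still be new. Earlier stress, RNA degradation, and selective cell loss will remain unmeasured.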